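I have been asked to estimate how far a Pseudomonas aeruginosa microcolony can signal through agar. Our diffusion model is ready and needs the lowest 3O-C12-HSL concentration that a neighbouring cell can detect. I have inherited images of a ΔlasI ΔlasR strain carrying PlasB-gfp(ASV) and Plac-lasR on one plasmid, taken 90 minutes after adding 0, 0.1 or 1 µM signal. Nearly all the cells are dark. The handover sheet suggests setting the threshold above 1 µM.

That threshold would shrink my predicted range, and I don't yet know that these cells can respond. Their only receptor source is Plac-lasR, which can supply no detectable activity in this species. Labs have had mixed results, so I'll check ours beside a reporter-carrying ΔlasI host with chromosomal lasR, giving each solvent or 1 µM signal for six hours. Unless the double mutant responds, I'll switch hosts.

Ninety minutes also seems too early. GFP(ASV) can have a half-life near six hours here, so brightness builds slowly and clears more slowly still. Weak doses switch cells on last, which would inflate my threshold again. I'll follow uninduced exponential cells for at least six hours and choose an endpoint that suits weak and strong doses.

I can't borrow a published sensitivity either, because setups differ widely and 1 µM may not saturate. I'll run solvent and log-spaced doses from 1 nM to at least 10 µM, confirm a plateau, and fill in around the midpoint, recording intensity, fraction ON and growth. Only then will I calculate a distance.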